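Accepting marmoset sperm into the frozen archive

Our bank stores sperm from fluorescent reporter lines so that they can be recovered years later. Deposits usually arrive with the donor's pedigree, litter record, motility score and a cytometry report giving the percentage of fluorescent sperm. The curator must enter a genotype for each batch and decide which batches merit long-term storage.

Labelling straws by fluorescence could archive a non-carrier as transgenic.

1. Hold deposits from donors with transgenic or untested littermates, because limited evidence shows that a carrier's wild-type brother can have fluorescent sperm.
2. Run transgene PCR on one straw, with positive and negative controls, because recovery depends on DNA.
3. Request PCR on donor fibroblasts frozen, thawed and recultured for at least five days, because untreated skin contains siblings' blood cells.
4. Label batches transgenic only when both tests are positive. Resolve disagreements using purified sperm, since immune cells can contaminate semen.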